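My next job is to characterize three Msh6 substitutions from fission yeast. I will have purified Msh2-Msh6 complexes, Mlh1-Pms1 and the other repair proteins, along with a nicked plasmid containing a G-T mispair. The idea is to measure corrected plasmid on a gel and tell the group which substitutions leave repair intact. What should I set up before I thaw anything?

The answer I need to be most careful about is "intact." Budding yeast Msh2-Msh6-S1036P repairs fully at 100 mM KCl, but at 140 mM it activates Mlh1-Pms1 poorly and loses repair activity, while wild-type repair holds. Nobody has pinned down which interaction the salt disrupts. The example is a lone mutant on a 3′-nicked +T plasmid with Mg2+ and Mn2+, so I cannot say whether my organism and mispair will behave alike. I can find out by varying the salt myself.

First, I will work out the real KCl in each tube. For every addition, I multiply its KCl concentration by its volume, then add these up and divide by the reaction volume. Putting 2 µL of protein stored in 200 mM KCl into a 20 µL reaction contributes 20 mM. Dilution buffers count too, and mutant and wild-type totals must match.

Second, and most important, I will run each mutant beside wild type at both 100 and 140 mM total KCl. Each concentration gets a tube without Mlh1-Pms1 for background.

Third, I will measure nicking directly, using a denaturing gel and Southern blot, at those same two concentrations. Blotting only the 100 mM samples would be a poor shortcut, since S1036P activates nicking there. Nor can I rely on showing that repair weakens with a nuclease-dead endonuclease, because S1036P passes that control with its defect still hidden.

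Then I will look at wild type before judging the others. If it falls at 140 mM, I will try something in between, such as 120 mM. If it holds and a mutant falls, I will report a salt-sensitive defect. A mutant that matches wild type in both assays at both concentrations will go to the group as proficient under those conditions, with the total KCl written beside it.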